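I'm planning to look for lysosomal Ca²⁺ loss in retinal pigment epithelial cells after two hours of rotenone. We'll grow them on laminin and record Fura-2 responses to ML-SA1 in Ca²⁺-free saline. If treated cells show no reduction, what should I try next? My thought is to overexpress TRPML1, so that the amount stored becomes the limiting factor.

Both versions of your assay sample a reservoir through a valve that the drug may adjust. Adding valves doesn't remove the influence of how often each one opens. If they open more often, outflow can hold up or increase even while the level sinks.

Rotenone can raise mitochondrial oxidant production, and oxidants activate TRPML1. I would therefore suspect your peak of concealing a loss, and a second negative result could wrongly convince you that the store is intact.

With CCCP as the stressor, even overexpressing cells show a bigger ML-SA1 peak together with a smaller response to GPN, a rough probe of content that bypasses the channel. Sensitization probably wins out over partial depletion. Whether rotenone does this in your cells needs testing, so add GPN before making a new line. Give it and a nonsaturating dose of ML-SA1 to separate sister coverslips with 1 mM EGTA, and divide baseline-subtracted peaks by their vehicle values. GPN down with ML-SA1 up would suggest a tonically active channel. In that case, whole-endolysosome patch clamp should reveal larger agonist-evoked currents at your endogenous expression level.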